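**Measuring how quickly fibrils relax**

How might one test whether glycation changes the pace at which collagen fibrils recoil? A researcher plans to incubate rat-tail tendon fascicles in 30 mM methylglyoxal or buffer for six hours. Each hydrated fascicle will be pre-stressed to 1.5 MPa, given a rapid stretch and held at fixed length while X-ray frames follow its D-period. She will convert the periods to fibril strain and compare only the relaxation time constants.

Normalising needs care when the aim is to compare how far fibrils extend. Six hours of this treatment makes the pre-stressed period of rat-tail collagen about 1 nm shorter, so treated fibrils register more strain than controls on reaching an identical period. For questions of extent, one compares starting periods and, if they differ appreciably, gives absolute D as well as strain and stress.

Here the outcome is a time constant, which the starting value used for normalising cannot alter. Suppose that the period during the hold follows

D(t) = D∞ + A exp(−t/τ),

where D∞ is the plateau, A is the amplitude and τ is the time constant. Converting to strain with the starting period D₀ gives

ε(t) = (D∞ − D₀)/D₀ + (A/D₀) exp(−t/τ).

The plateau and amplitude have changed, but τ is exactly as before. Subtracting a fixed number and dividing by a fixed number act only on the vertical axis. The same is true for a sum of exponentials, and it holds whatever causes the shortening.

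The usual procedure therefore applies:

1. Record D₀ for each fascicle at the pre-stress, and keep that value fixed for the whole run.
2. Apply the same stretch protocol to both groups, at the same temperature and hydration, and count time from the beginning of the hold.
3. Collect frames often enough to follow the early decay and for long enough to define the plateau.
4. Convert each frame to strain using ε = (D − D₀)/D₀.
5. Fit the same decay model to every run, leaving the amplitude and plateau free, and inspect the residuals to confirm that it describes the curves.
6. Compare the fitted time constants between groups, with one value per fascicle for each component of the model.

Refitting in nanometres would return the same time constants. The researcher should use normalised periods as planned and report the group difference in τ with its confidence interval.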